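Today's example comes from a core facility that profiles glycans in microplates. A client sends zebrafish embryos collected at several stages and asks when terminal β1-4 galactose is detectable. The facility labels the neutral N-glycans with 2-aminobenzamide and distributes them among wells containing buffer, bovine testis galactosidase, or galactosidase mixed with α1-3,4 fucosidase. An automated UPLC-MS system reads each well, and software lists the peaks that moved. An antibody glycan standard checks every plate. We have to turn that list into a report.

Classify every stationary peak as "resistant, unresolved" until you have other evidence about it. The reason is a feature seen in zebrafish egg glycans, where an extra galactose sits in β1-4 linkage on the galactose of Lewis x. You would expect an enzyme sold as a β1-3,4 galactosidase to remove it, but the bovine enzyme does not. You might hope that fucosidase would rescue matters, but the same cap obstructs that enzyme too. Meanwhile, the antibody standard passes, because its galactose sits on GlcNAc. Your software could thus call a stage negative when its glycans are fully capped.

So what do we do? We begin with compositions. For this label, the protonated mass is 162.053 per hexose, plus 203.079 per HexNAc, plus 146.058 per deoxyhexose, plus 139.087. We allow three hexoses for the core and one for each antenna, remembering that free glycans may have only one core GlcNAc. Any surplus raises suspicion, although mannose or unexpected branching could account for it.

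Next we redesign the plate. We add inactive-enzyme wells, a β1-4-specific galactosidase to distinguish β1-4 from β1-3, and a known Galβ1-4Gal substrate to learn whether that enzyme handles the cap. For resistant peaks, we run fucosidase before galactosidase. Losing 146 and then 162 daltons indicates the ordinary fucosylated antenna.

We then fragment the holdouts and the partial products. Two hexoses, one HexNAc, and one deoxyhexose in an antenna fragment support capping. For linkage, we use a cap-validated enzyme, fucosidase, and galactosidase in that order, verifying each loss. Failing that, we need authentic standards or methylation analysis and NMR.

We say "present" with linkage-specific or structural evidence. We say "absent" only when composition, structure, or digests validated on both antenna types exclude every peak. These precautions rest on qualitative observations, and you can skip them for material known to lack Galβ1-4Gal.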